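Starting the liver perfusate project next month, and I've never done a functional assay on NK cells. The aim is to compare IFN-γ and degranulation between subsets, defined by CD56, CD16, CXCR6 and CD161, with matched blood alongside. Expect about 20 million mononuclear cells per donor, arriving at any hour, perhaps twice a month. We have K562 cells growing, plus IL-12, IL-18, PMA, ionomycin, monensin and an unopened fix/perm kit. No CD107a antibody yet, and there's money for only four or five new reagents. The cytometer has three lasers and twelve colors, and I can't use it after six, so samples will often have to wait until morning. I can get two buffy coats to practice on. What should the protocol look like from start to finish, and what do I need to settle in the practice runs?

I'd freeze cells on arrival and assay matched pairs together, which solves the timing problem. Buy CD107a, a fixable viability dye and brefeldin A, plus IFN-γ and CD3 antibodies if you lack them.

Isolate both samples over Ficoll and freeze in 90% serum with 10% DMSO. Thaw, rest overnight, and plate 500,000 cells in 200 µL per round-bottom well. Run duplicates of medium alone, K562 (100,000 cells), IL-12 plus IL-18 (10 and 50 ng/mL), and PMA plus ionomycin (25 and 500 ng/mL). Start the cytokine wells the evening before, since they need about 18 hours.

At 8 am, add CD107a to every well and start the other stimuli. Add monensin and brefeldin at 9 and harvest at 1. Stain for viability and surface markers, fix, permeabilize, and stain IFN-γ. Fixed cells can wait until morning at 4°C in the dark.

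Use the first buffy coat to titrate antibodies and K562 numbers, and the second to compare fresh with frozen cells and immediate with next-day acquisition. Above all, check that your subset gates survive stimulation. CD16 is shed, so rely on CD56 and CXCR6, or spend any spare money on an ADAM17 inhibitor. PMA/ionomycin can lower surface CD161 on CD8+ T cells, apparently by internalization, though NK cells may differ. If it falls relative to medium alone, try staining it after permeabilization alongside IFN-γ, checking that your clone tolerates the kit (DX12 is a good candidate).

Blood has few CXCR6+ NK cells, so confirm their staining and freezing recovery on your first perfusate. If recovery is poor, rest fresh cells overnight instead.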